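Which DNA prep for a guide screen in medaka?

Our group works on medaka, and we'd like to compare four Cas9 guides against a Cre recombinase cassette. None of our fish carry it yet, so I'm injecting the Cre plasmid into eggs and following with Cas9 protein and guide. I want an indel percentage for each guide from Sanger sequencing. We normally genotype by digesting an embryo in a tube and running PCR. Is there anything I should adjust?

Yes, take your DNA from purified nuclei. Cas9 cutting and repair happen mostly there, while plasmid stranded in the cytoplasm probably stays intact. Your normal digest mixes both pools, so even a strong guide might read as wild type.

This recipe comes from day-old zebrafish, has little validation, and is untested in medaka:

1. Start at twice your genomic dose of Cas9 complex, injected separately from the plasmid.
2. Remove the chorions from 20 embryos, rinse, and crush in 20 µL of chilled buffer containing 100 mM glycine, 125 mM NaCl, 5 mM MgCl₂ and 20 mM HEPES at pH 7.6.
3. Spin cold for 8 minutes at 10,000 × g, saving the liquid.
4. Take up the pellet in 200 µL of buffer, slip 200 µL of 1 M sucrose in PBS underneath, and spin cold for 8 minutes at 5,000 × g. Do this twice.
5. Digest the pellet, amplify with vector primers, and run TIDE.

Pilot it with a cloned medaka site that you already edit well. If only the chromosomal copy changes, suspect leftover cytoplasm or too little Cas9.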